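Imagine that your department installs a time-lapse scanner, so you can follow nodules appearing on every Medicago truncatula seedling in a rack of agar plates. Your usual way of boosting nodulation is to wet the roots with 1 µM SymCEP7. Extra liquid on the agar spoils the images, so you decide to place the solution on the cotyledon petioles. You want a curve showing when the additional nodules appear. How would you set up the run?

Most of you would reach for the same tube, and your scanner would faithfully record fewer nodules. The micromolar dose that helps through roots inhibits through petioles. Dilute it tenfold, to 100 nM, and you see no effect. You have to come down to between 10 pM and 10 nM to get your extra nodules.

Save 1 µM for root work, where you should expect to begin roughly 48 hours ahead of the bacteria. For this run, dilute at least a hundredfold, have the droplets in place when you inoculate, and scan them alongside seedlings given water.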